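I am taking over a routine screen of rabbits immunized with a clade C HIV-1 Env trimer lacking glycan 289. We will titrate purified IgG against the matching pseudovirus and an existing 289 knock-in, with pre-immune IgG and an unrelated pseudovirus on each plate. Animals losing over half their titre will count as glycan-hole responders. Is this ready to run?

Most people would ask about nonspecific inhibition, but the two plate controls cover that. What bothers me is that one modification decides every assignment. Whatever else depends on that patch of protein can fail with it, and the total gets booked to the intended target. A yeast origin recognition complex mutant, supposedly defective only in ATP hydrolysis, also binds DNA poorly in stringent assays, making hydrolysis look too important.

Our added glycan might similarly obstruct antibodies beside the hole, inflating my count. In BG505, the 289 knock-in does block C3/V4 antibodies, so escape cannot establish hole specificity. For this strain, that remains a suspicion.

I will widen the panel first. BG505 calls for separate 241, 289 and 465 knock-ins read together with C3/V4 mutants, but I must choose equivalents from the surfaces adjoining our own glycan. A broadly neutralizing antibody will check overall sensitivity. True hole responses should largely tolerate the neighbouring changes, and I will confirm their footprints. Anything affected only at 289 stays "epitope unresolved".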